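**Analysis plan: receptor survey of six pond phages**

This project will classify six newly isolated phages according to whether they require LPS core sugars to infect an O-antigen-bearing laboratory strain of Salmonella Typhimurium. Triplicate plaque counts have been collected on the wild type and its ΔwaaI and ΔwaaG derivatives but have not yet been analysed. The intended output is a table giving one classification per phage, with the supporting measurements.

Counts on ΔwaaI and ΔwaaG reflect two simultaneous changes, a shorter core and the absence of O-antigen. Because the latter can make a protein receptor available, growth on these strains will never by itself earn the label "core independent".

The primary comparison will instead be ΔwaaB against wild type, provided that silver staining shows comparable O-antigen ladders. We will also add complemented ΔwaaB and a complete-core ΔwaaL strain. Titres on smooth derivatives will be divided by wild-type titres, and those on truncations by ΔwaaL titres.

Every phage and host pairing will receive an adsorption assay regardless of plaquing. Initial conditions will be 0.01 phage per cell for 20 minutes, refined from a wild-type time course. We will report 1 − (supernatant titre / cell-free control titre).

Phages that fail on ΔwaaB and recover on complementation will be entered as requiring the branch galactose, overriding any growth on truncations. Those that infect ΔwaaB will be entered as "branch galactose dispensable, main chain unresolved". Failure on ΔwaaL will be recorded as an O-antigen requirement, and that phage's truncation data will not be interpreted.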